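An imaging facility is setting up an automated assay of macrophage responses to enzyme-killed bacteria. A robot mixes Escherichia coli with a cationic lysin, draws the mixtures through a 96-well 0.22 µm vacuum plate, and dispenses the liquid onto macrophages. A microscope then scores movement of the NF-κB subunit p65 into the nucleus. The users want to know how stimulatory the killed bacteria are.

Nuclear p65 reflects the stimulus delivered, which equals the stimulus released minus whatever the vacuum plate retains. If lysin binds most of that material into particles wider than the pores, almost nothing is delivered, and the macrophages look unstimulated. It follows that the main measurement must bypass the membrane. Dispense unfiltered lysate, having confirmed that a neutralized aliquot grows no colonies on agar overnight, and put matched filtrate in neighbouring wells purely for comparison. Particle trapping remains a hypothesis, but weaker translocation in those wells will reveal any loss with your enzyme.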